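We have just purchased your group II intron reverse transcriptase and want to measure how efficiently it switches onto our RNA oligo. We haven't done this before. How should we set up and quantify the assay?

The simplest assay is to extend a fluorescent primer onto your RNA and measure the longer product on a denaturing gel. The enzyme starts from a short RNA/DNA duplex whose single-base DNA overhang pairs with the last base of your oligo, the acceptor.

These are good starting conditions for a 20 µL reaction:

- Make the starter from a 3′-blocked RNA of about 35 nt and a complementary DNA primer with a 5′ FAM or Cy5 label and the matching one-base 3′ overhang. Anneal with a slight RNA excess by heating to 82 °C for 2 minutes and cooling slowly.
- Combine 50 nM starter, 250 nM acceptor and about 500 nM enzyme in 20 mM Tris pH 7.5, 200 mM NaCl, 5 mM MgCl2 and 5 mM DTT. Preincubate for 30 minutes at room temperature.
- Start with 1 mM of each dNTP at 60 °C for a thermostable enzyme, or at the temperature on your product sheet. Take 3 µL samples into excess EDTA at 0.5, 2, 5, 15 and 30 minutes.
- Add NaOH to 0.25 M, heat at 95 °C for 3 minutes and neutralize. This removes RNA and releases the tightly bound enzyme.
- Run in formamide on a 10 to 12% urea gel and scan without saturating the bands.

Include no-enzyme and no-acceptor controls. Expect a product the length of the primer plus acceptor, minus one for the overlap. Bands a few bases above the primer are nontemplated additions, while a ladder of larger products indicates repeated switching. Check the no-acceptor lane at these sizes, because the enzyme can also jump onto another starter RNA despite its block, giving similar lengths without your oligo.

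Calculate efficiency as the background-corrected signal in switched products, including that ladder, divided by total lane signal. Treat this as an upper bound until you know what the bands contain. For a firm value, especially if the no-acceptor lane has longer products, sequence the bands using amplification that doesn't require acceptor sequence, and count only each band's acceptor-containing share. Run triplicates and report both rate and plateau. This measures primer use, so to measure the fraction of your RNA captured, make the acceptor limiting and divide moles copied by moles supplied.

If yield is low, check the overhang match and that your RNA ends in a 3′ hydroxyl. T4 polynucleotide kinase removes an inhibitory 3′ phosphate. If repeated switching dominates, raise NaCl to 450 mM.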